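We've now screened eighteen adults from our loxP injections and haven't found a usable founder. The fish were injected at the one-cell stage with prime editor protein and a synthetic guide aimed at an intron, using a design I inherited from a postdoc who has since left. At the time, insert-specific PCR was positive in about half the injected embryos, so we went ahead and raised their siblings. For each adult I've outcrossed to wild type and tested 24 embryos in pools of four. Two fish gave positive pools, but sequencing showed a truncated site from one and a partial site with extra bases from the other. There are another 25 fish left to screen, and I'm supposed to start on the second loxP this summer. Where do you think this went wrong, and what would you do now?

Most likely the embryo PCR made the editing look much better than it was. Insert-specific PCR can detect a few edited cells and can amplify partial sites, so half the embryos being positive says little about intact loxP frequency.

The underlying problem is probably incomplete insertion. At 34 bases, loxP is long for prime editing in fish, and both your alleles fit interrupted reverse transcription or error-prone repair. The inherited guide could also be at fault. Check today that it encodes the whole site plus homology matching your strain, and look at the supplier's quality data, since long synthetic RNAs often contain incomplete products.

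I'd screen the remaining fish while starting a backup:

- Amplicon sequence any leftover embryo DNA with flanking primers. Exact sites at a percent or more justify continued screening, while only partial sites would make reinjection the priority.
- Sequence sperm from the remaining males the same way, and cross those with intact sites first.
- Test 60 to 100 embryos per cross. Sampling 24 misses a founder transmitting at 2% about 60% of the time, so your first eighteen aren't all proven negatives.
- Sequence individual embryos from your two positive fish, since one founder can transmit several alleles.

For reinjection, compare two or three end-protected pegRNAs with roughly 10 to 20 nt of homology, incubating at 32°C. Alongside them, try Cas9 with a single-stranded oligo carrying loxP and arms of about 20 to 50 nt, an established route in zebrafish. Being in an intron lets you pick the best cutter, provided you avoid splice signals and conserved sequence. Raise fish only once sequencing shows complete sites in their siblings.

Small flanking intronic indels are usually acceptable if loxP itself is perfect, so keep those founders. You can still test guides for the second site this summer, then inject into confirmed first-site carriers so both sites can land on one chromosome, in the same orientation.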